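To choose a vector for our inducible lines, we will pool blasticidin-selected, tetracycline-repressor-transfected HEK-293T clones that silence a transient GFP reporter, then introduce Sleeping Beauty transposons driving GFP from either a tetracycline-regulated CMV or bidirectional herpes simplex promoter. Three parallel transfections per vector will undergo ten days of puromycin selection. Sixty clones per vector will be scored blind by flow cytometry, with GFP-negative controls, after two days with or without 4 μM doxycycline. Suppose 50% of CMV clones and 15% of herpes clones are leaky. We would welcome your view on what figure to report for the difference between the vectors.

Tetracycline repression relies on each cell making enough repressor, and a pooled host will vary in this respect. However, the contributing clones all passed a silencing test, and both vectors sample the same pool across three transfections. Explaining a 35-point gap would require one vector consistently landing in repressor-poor cells, for which there is no evident mechanism. Host variation, like insertion site and copy number, should mainly add scatter that the sixty clones already capture.

Scoring also assumes that both promoters work in these cells. HEK-293T drives CMV very strongly, so the herpes promoter could appear tighter partly by being weaker. That would affect its usefulness without invalidating the measured leak frequency, and the doxycycline-treated samples will show directly whether its output is adequate.

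The figure to report is therefore 35 percentage points fewer leaky clones with the herpes vector: 9 of 60 versus 30 of 60, with an approximate 95% confidence interval of 19 to 50 points. Equivalently, CMV clones were about 3.3 times as likely to leak in this host. The leak threshold and induced GFP levels should accompany that figure, and the herpes vector is the better choice provided its induced expression meets the need.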